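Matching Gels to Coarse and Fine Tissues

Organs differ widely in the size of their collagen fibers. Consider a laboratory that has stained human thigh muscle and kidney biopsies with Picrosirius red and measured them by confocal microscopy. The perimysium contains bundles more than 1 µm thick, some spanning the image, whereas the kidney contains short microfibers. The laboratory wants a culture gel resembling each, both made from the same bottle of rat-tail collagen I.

Both can be made by crowding collagen with polyethylene glycol (PEG). The traditional means of coarsening a gel, setting it at 4 °C, tends to fall short of perimysial dimensions.

Fix the nominal fraction of volume occupied by PEG at 100%, and let chain size select the architecture. For perimysium, choose 8 kDa, which builds long, thick bundles. Sizes of 35–300 kDa give intermediate fibers, and 1000 kDa suits kidney. Rising viscosity may explain this decline. Although crowding might seem likely to multiply nuclei and refine the mesh, the finest gels are those without it.

To find the final concentration in mg/mL, divide the molar mass by 2.52 times the cube of the hydrodynamic radius in nanometers. For 8000 g/mol and 2.5 nm, this is approximately 200. Dissolve twice that concentration in PBS and blend with an equal volume of 2.25 mg/mL collagen at pH 7.5. After an hour at 37 °C, rinse twice.

Because these rules have a narrow evidence base, compare reflectance images with each biopsy. Measure stiffness also, as bundling can raise it roughly fivefold.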